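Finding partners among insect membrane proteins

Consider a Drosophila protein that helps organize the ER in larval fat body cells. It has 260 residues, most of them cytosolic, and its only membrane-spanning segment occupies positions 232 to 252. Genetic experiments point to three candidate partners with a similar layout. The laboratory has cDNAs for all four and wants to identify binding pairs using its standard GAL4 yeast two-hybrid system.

Begin with the whole proteins. Fuse each GAL4 domain to the N-terminus, retain the helix and native stop codon, and test both bait and prey orientations. In parallel, test versions ending before the helix, with an unrelated tail-anchored ER protein as a specificity control.

Using soluble domains alone risks missing every partner, because the anchor region may mediate binding or hold the proteins in position. Anchored fusions can still activate nuclear reporters selectively. This is established for few proteins, chiefly from plants, so compare both forms for each fly pair.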